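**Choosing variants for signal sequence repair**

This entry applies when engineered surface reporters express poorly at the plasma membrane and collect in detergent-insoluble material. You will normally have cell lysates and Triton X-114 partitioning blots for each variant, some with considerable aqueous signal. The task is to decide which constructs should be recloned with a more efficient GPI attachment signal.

The customary choice is to reclone whichever variants look most aqueous, but this can select constructs whose anchoring already works. Aggregation probably shields their lipid from detergent. Retest before ordering primers.

1. Mix lysate in 2% Triton X-114 with 6 M guanidine hydrochloride, using 120 µL of each, and wait 45 minutes. This must come first, because denaturing only a recovered detergent phase misses the aqueous aggregates.
2. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS. Hold at 37°C and spin unchilled at 21,000 × g, for 10 minutes each, to concentrate anchored protein.
3. Replace the entire aqueous phase with 550 µL of the 0.1% buffer and chill. This lowers guanidine from about 0.5 M, where the phospholipase PIPLC can fail, to about 0.04 M.
4. Incubate paired tubes with or without 8 U PIPLC for 2.5 hours at room temperature, separate, and blot. Enzyme-dependent detergent depletion demonstrates anchoring.
5. Consider recloning unresponsive variants only if an endogenous anchored control shifts. These conditions have had little validation and cannot rank anchoring efficiency.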